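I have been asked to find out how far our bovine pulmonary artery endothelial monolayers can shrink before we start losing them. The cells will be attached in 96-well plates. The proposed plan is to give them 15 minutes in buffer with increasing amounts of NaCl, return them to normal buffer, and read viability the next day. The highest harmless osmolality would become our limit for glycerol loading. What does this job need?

Salt alone could mislead me. In these attached cells, 15 minutes in hypertonic sucrose leaves fewer viable cells than NaCl at equal calculated osmolality. Results differ between labs, so I need to see the size and direction of any gap here. I'll run sucrose beside NaCl, match the solutions on an osmometer, wash everything identically, and compare next-day viability with isotonic controls. If they agree, one solute will do over that range. If they disagree, I'll take the limit from the more damaging one and confirm it with our complete glycerol protocol.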